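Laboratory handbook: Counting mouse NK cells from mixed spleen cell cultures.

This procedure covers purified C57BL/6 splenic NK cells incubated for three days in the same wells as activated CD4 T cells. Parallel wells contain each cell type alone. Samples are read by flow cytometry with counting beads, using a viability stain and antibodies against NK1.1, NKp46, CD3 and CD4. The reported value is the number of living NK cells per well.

A quick CD3-negative count could mistake NK cells carrying borrowed T cell protein for lost cells.

1. Dye-label NK cells before mixing, including controls, to record their origin.
2. Disperse with EDTA and gate live singlets, because conjugates carry both lineages' markers.
3. Count dye-positive NKp46+ cells, including those dim for CD3 or CD4, because contact can transfer these proteins. Reject T-cell-bright events.
4. Compare labelled cells from mixed and NK-only wells, because this behaviour is described in human cells and needs checking in mice. Without a shift, conventional gating is fine.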